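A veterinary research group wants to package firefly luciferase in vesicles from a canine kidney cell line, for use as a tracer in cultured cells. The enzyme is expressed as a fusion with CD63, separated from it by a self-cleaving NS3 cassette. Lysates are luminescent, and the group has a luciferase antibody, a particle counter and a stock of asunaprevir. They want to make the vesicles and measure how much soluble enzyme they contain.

**Question 1. How should the vesicles be produced, and why?**

The cells should be transfected and kept for 48 hours at 37°C in serum-free medium without asunaprevir. Self-cleavage appears gradual enough for some enzyme to ride into vesicles on CD63 and detach there. Using the drug to protect the fusion is tempting, but the cargo then stays nearly all bound after washout. Holding purified vesicles at 22 or 37°C for as long as three days brings no useful release. The group should therefore isolate at 4°C, by differential centrifugation, iodixanol flotation and a PBS wash, and use the material at once or keep it at −80°C.

**Question 2. Which measurements establish that soluble enzyme is inside?**

Luminescence cannot, because anchored enzyme may also give light. Cells and vesicles should be blotted for luciferase alongside two controls. A culture given 3 µM asunaprevir shows where the fusion runs, around 60 kDa above the released enzyme. A culture making unanchored luciferase shows passive entry, which should be minimal.

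The cleaved fraction is F/(F + U), where F is free signal and U is uncleaved signal. F per particle is needed too, as cutting before sorting can produce a high fraction with poor loading. Finally, the free band should withstand proteinase K alone and disappear when detergent is included.

**Question 3. What remains uncertain, and what if little enzyme is free?**

Support is thin and covers only Cre in 293 cells, so the group must confirm that its untreated culture outperforms its inhibited one. If loading is low, it should alter production or the linker, for example to a DnaB mini-intein adapted for C-terminal cleavage. Reduced drug doses, early withdrawal, long dialysis and faster cassettes are unproven, and each needs a drug-free comparison and a cleavage time course. Delivery must be tested separately. It may require an endosomal escape aid, such as about 50 µM chloroquine, whose toxicity should first be titrated in the recipient cells.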